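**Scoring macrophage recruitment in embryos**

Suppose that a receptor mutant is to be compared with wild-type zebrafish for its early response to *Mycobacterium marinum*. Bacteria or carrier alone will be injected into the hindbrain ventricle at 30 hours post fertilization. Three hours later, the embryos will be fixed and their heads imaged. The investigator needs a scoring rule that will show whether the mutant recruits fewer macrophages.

Such counts arise when macrophages migrate into an injected cavity and are tallied through a stack of optical sections. The cavity's outline can mislead when responding cells collect beyond it, as they do around ears infected with this bacterium at four days post fertilization.

Here the site is the hindbrain ventricle at 30 hours, where an interior count after three hours works. No surrounding band is needed. Count the macrophages inside the ventricle, compare each genotype with its own carrier-injected controls, and use those responses to compare mutant with wild type.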